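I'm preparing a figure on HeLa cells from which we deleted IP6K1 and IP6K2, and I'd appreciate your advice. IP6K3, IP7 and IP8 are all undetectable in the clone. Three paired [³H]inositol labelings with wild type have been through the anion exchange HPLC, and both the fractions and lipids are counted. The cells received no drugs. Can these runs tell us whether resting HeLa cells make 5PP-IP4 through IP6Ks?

Yes. Despite rapid turnover, that peak can be mostly IP6K-dependent at rest. Do not require it to vanish, because an unidentified species appears to co-elute and persists without the enzymes.

Use standards to draw separate boundaries around 5PP-IP4 and the preceding I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak. That neighbor can grow after deletion, disguising the drop if included. For each pair, correct the 5PP-IP4 counts for lipid labeling, divide knockout by wild type, and subtract the result from one. This estimates the dependent share, although it runs low if the unidentified species also increases.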